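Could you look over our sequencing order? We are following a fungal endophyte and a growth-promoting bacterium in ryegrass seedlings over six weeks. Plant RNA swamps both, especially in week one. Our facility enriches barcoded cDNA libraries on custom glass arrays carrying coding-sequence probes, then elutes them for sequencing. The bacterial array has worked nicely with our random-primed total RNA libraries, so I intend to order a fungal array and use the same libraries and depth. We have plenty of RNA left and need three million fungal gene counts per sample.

Make new libraries for the fungus before placing that order. An array relies on hybridization just as baits in solution do, and leaving rRNA off it does not guarantee that rRNA washes away. A bacterium can give roughly 90% coding reads while a eukaryote from the same extract gives only 20-30%, with much of the remainder being multimapping rRNA. Week one is likely to suffer most.

1. Divide the remaining RNA. Poly(A)-select the fungal portion before library construction and capture, which should bring its coding share to around half. Keep total RNA for the bacterium. I would share libraries only if RNA ran short, and would avoid selection if you needed fungal transcripts without tails.

2. Base the array on the gene models you will quantify, since omitted genes will barely be recovered. Check probes against fungal, bacterial, and ryegrass rRNA, and drop models overlapping rRNA from the count table. This may not stop carryover, whose source remains uncertain.

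3. Divide the counts you want by the product of the fungal-mapped fraction and the coding fraction. For week one, use a coding fraction of 0.45 with selection or 0.2 without. If 40% of reads mapped to the fungus, you would need about 17 million or 38 million reads, respectively, plus extra for duplicates. Total RNA may also lower the mapped fraction, widening the gap.

4. Test your least colonized seedlings first. Support for these starting values is limited, and other labs' experience varies, so your arrays may behave differently. Use a combined reference for all three organisms and tabulate the fungal-mapped, coding, multimapping, and rRNA shares. Leave multimappers in, or repeated rRNA loci will vanish from view. Then revise the order.

5. After the full run, recount random subsets of reads. If the number of detected genes is still climbing at full depth, you are still missing weakly expressed ones.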